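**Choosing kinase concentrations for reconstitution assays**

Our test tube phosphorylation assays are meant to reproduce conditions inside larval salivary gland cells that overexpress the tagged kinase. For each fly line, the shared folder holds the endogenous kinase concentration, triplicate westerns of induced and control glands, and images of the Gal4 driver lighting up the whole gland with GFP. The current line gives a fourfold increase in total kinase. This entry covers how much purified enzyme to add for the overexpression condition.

Simply quadrupling the endogenous concentration could reproduce a level that no cell contains. Even with uniform GFP, the kinase may accumulate in only a minority.

1. Stain the kinase in induced and control glands matched to the westerns, because GFP shows only driver activity.
2. Count the responding fraction, f, among all DAPI-stained cells, so that negatives are included.
3. If all cells shift together, use fourfold. Otherwise, assay baseline and 1 + 3/f times baseline separately, because responders carry the whole excess. This assumes similar cell sizes and baselines, with nonresponders unchanged.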